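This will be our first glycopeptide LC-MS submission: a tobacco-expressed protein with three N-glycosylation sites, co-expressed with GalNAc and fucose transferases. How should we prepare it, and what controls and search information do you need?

Aim to submit 20 to 50 µg of purified protein at about 0.5 to 1 mg/mL, frozen in 50 mM ammonium bicarbonate without detergent or glycerol. A clean Coomassie band also works if purity or solubility is poor. Include a gel image, and confirm who does the digestion before sending.

The usual preparation is 5 mM DTT, 15 mM iodoacetamide, then overnight trypsin at 1:50. Check the predicted digest first, since each site needs its own peptide, ideally 6 to 25 residues long. Otherwise, request Glu-C or chymotrypsin.

For controls, send the protein expressed without either transferase and with the GalNAc transferase alone, grown and purified in parallel. Reserve some digest for PNGase A treatment to estimate occupancy, because plant core α1,3-fucose blocks PNGase F.

For the search, supply the mature sequence with tags, the three sites, the host species and line, and all co-expressed proteins. Specify fixed carbamidomethylation, variable methionine oxidation, two missed cleavages, and a plant glycan library including xylose and extended with extra HexNAc and fucose residues. Include antennae with fucosylated GlcNAc but no GalNAc, 203 Da below fucosylated LacdiNAc, and have them reported separately. Some fucosyltransferases give a substantial share of these, which pass for the target if judged by lost GalNAc lectin binding.

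Request stepped HCD and inspection of m/z 407.17 and 553.22, which support LacdiNAc and its fucosylated form. GalNAc and GlcNAc have identical masses, and fucose can migrate during fragmentation, so compare against the controls and keep some protein for confirmatory exoglycosidase digests.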